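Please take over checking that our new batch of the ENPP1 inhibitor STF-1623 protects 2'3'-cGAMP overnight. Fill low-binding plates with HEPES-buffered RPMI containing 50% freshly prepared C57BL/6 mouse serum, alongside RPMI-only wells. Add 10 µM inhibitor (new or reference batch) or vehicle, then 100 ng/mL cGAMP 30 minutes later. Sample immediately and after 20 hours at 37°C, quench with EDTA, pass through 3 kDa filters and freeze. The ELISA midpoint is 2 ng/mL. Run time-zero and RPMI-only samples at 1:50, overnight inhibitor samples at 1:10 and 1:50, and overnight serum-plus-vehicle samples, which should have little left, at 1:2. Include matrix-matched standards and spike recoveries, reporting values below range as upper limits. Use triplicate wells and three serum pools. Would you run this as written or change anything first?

Picture a cGAMP molecule arriving in half-strength mouse serum. At 100 ng/mL, we have roughly 150 nM substrate facing active soluble ENPP1, so in vehicle wells we expect little to survive twenty hours. In treated wells, the enzyme has already spent thirty minutes with inhibitor at roughly a thousand or more times its inhibition constant. Serum binding could reduce that margin, but is unlikely to erase it. If protection fades overnight, or another enzyme contributes, the reference batch will help us distinguish that from a faulty new batch.

During the wait, HEPES limits pH drift, and the RPMI-only wells reveal chemical loss, adsorption or appreciable evaporation. Could inactive serum make the inhibitor look protective? We would see cGAMP surviving with vehicle too, so that would not fool us.

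Next we ask whether hydrolysis continues after sampling. EDTA sequesters the metals ENPP1 needs, and the filter then retains the enzyme while cGAMP, at roughly 700 daltons, passes through. Little should happen during freezing or thawing. Any substantial loss before quenching would show up as a low time-zero vehicle reading beside the inhibitor and RPMI samples.

At the ELISA, fully preserved cGAMP diluted 1:50 gives 2 ng/mL, exactly the midpoint. If only a fifth survives, the 1:10 dilution lands there instead. Vehicle samples at 1:2 reach the midpoint with four percent remaining, and anything below range still gives a useful upper limit. That small dilution carries more EDTA and serum solutes into the assay, but matrix-matched standards and spike recoveries address their interference. Finally, such a generous inhibitor dose could conceal a modest potency difference between batches, but our question is only whether this batch protects overnight at this dose.

I would run this as written. I am fairly confident that the risk of a misleading result is low, because the reaction is stopped at sampling, the dilutions cover the plausible outcomes, and the controls separate the likely failures.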